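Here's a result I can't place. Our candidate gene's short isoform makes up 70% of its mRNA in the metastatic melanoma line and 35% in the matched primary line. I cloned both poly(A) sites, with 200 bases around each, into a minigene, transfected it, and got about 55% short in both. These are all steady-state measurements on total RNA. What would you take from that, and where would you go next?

I'd take it that the two sites and their immediate flanks don't reproduce the difference on a transfected plasmid, which leaves both decay and site choice open. My first bet is isoform stability, because the minigene omits most of the intervening UTR, where miRNAs and RNA-binding proteins could act. A roughly fourfold change in the relative half-lives of the isoforms would take you from 35% to 70% with no change in site choice. The 55% itself means little, as you've changed the spacing and promoter.

A close second is a real processing difference masked by transient transfection, which can make lines look alike when the same construct would separate them once integrated. Chromatin, elongation or copy number may be responsible, but the cause is unknown, so using less DNA isn't a reliable substitute. Third, the sites may need more sequence, such as distant elements or the last intron.

I'd go next to newly made endogenous RNA. Label both lines with about 500 µM 4-thiouridine for 15 minutes, purify the labelled RNA and compare it with total RNA in three independent experiments. Use common and long-specific amplicons, ideally by digital PCR, and confirm with a 3′-end assay, since uncleaved precursor can count as long isoform. Chromatin-associated RNA is a rougher alternative if labelling is awkward.

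If the lines match in new RNA, measure each isoform's decay by a labelling chase, or over about eight hours of actinomycin D. Then put the intervening UTR behind a reporter, with the proximal signal disabled, and map the responsible region by deletion. Your existing data offer a clue too: less long isoform with unchanged short favours decay, whereas a reciprocal change favours site choice, provided transcription is similar.

If the difference is already present in new RNA, integrate your existing minigene with piggyBac, making three independent pools per line and selecting for about two weeks to clear free plasmid. Measure its isoforms using vector-specific primers and a no-RT control, and blot for CFIm25, CstF64 and PCF11. If the lines still match, rebuild the minigene from the last intron to about 500 bases past the distal site and integrate that. Whichever way it falls, check another matched pair before tying it to metastasis, as two lines can differ for many reasons.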